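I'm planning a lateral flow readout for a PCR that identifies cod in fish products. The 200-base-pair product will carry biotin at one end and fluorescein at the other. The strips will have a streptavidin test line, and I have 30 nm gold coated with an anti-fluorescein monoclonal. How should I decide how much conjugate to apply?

Two binders must hold one molecule, so it is worth asking whether the first can use up the sites needed by the second. That can apparently happen when a strip uses one monoclonal twice: more antibody on the gold, or more gold, may hide the capture sites and weaken the line. Reports are mixed, so those strips need both amounts checked together.

Your binders have no site in common. The gold takes fluorescein, and even with every fluorescein occupied, the biotin at the far end remains available to streptavidin.

Use a routine conjugate dilution series with a weak positive and a no-template control. Pick the smallest amount that gives a strong line and a clean negative.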